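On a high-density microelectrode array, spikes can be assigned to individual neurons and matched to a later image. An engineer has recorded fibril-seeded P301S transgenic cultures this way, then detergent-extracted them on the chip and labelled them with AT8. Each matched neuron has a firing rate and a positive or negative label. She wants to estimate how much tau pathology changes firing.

Suppose pathology shifts firing by Δ. Extraction can strip seed-induced AT8 signal from many cells lacking inclusions. If a fraction f of negatives shares the shift, their mean moves by fΔ, leaving a contrast of (1 − f)Δ.

Hence, compare negatives with unseeded P301S arrays. Because laboratories' findings differ, also test unextracted AT8 on seeded and unseeded cultures. Where it separates them, classify without extraction and place early pathology in its own group, reducing f. Where it is high regardless, label only inclusion status, using MC1, pFTAA or extraction.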